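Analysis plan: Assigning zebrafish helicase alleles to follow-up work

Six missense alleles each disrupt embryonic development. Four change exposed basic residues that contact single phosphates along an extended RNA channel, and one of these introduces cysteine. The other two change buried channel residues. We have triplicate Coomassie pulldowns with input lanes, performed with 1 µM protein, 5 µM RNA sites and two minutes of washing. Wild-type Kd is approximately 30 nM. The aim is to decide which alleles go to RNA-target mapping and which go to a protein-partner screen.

Allocation will rest on measured affinity. Sorting by band strength alone could place a substantially weakened binder in the "normal" group, while sorting by phenotype would not distinguish the mechanisms.

Step 1. We will record structural predictions. The four exposed substitutions leave most contacts intact, so their bands are expected to be near wild type regardless of developmental severity. Larger losses are plausible for the buried pair. Melting curves will identify misfolded proteins, which will be handled separately.

Step 2. We will establish the assay's sensitivity. The equilibrium bound fraction is f = [S − sqrt(S² − 4PR)] / (2P), where P and R are total protein and sites, and S = P + R + Kd. Kd values of 30 nM, 300 nM and 3 µM give approximately 99%, 93% and 59%. A strong band therefore cannot exclude a tenfold defect.

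Step 3. We will assess wash losses using exp(−koff × t), which assumes no rebinding during wash time t. An illustrative dissociation rate, koff, of 0.001 per second leaves 89% after 120 seconds. Doubling it leaves 79%, and a tenfold increase leaves 30%. A faint band from folded protein would thus suggest a large change.

Step 4. We will normalize eluates to inputs and score strong bands only as "binding retained." All variants will then undergo biolayer interferometry, with Kd calculated as the dissociation rate divided by the association rate constant. The predictions in step 1 have little direct support and results elsewhere are mixed, so the analyst must check them against these measurements.

Step 5. Alleles with reproducibly weakened affinity will go to RNA-target mapping. Exposed substitutions will go to the partner screen, with priority for those whose affinity is preserved. An allele may enter both, because one residue can serve both functions. The cysteine variant will be accompanied by a serine version to control for disulfide artifacts.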